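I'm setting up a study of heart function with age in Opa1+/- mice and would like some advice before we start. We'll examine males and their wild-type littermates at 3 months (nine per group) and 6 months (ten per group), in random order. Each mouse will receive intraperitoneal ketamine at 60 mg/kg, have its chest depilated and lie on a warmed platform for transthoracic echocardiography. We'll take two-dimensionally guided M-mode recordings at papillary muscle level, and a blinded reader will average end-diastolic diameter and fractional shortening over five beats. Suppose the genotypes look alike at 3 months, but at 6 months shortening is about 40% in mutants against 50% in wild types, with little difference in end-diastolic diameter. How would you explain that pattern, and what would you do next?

I start with what the numbers mean physically. With a diastolic diameter of roughly 3.5 mm, systolic diameter would rise from about 1.75 to 2.1 mm, which mouse echocardiography resolves comfortably. M-mode assumes that one diameter represents a fairly uniformly contracting ventricle. That fails after infarction, but I see no reason for it to fail with a diffuse mitochondrial defect.

I also wonder about heart rate, since anaesthetic slowing can reduce shortening in mice. However, ketamine alone at 60 mg/kg is light sedation, without the marked bradycardia of added xylazine, and 50% shortening in warmed controls suggests little depression. To lose ten points, I'd roughly expect mutants to need slowing of a hundred beats per minute or more, appearing only at six months. That would also tend to enlarge diastolic diameter. I think it unlikely, and the rate can be read from the same traces.

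My reading is therefore a mild, age-dependent decline in systolic function without dilation. It fits cumulative mitochondrial damage from reduced Opa1, eventually limiting energy supply or calcium handling, although the echo cannot establish that mechanism. A value of 40% does not itself mean heart failure.

I'd go ahead, recording heart rate and wall thickness as well. Next I'd measure blood pressure and pressure-volume relations to separate contractility from loading, then examine isolated myocyte shortening and calcium transients, mitochondrial respiration, cristae structure and fibrosis at both ages. A group at nine to twelve months would show whether dilation follows.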